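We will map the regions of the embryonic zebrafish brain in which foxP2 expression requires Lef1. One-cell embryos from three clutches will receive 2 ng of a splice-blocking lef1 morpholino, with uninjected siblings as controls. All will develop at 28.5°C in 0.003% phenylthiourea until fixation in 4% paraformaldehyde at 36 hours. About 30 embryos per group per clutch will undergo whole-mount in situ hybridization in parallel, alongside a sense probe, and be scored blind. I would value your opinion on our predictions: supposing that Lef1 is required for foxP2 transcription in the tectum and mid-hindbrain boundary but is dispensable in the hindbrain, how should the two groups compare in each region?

A splice-blocking morpholino given at the one-cell stage should still suppress zygotic lef1 at 36 hours, so foxP2 should fall wherever it needs Lef1.

Could toxicity or off-target binding change that pattern? Morpholinos can cause neural cell death and delay, which uninjected siblings do not control for. However, 2 ng is a modest dose, and damage in the tectum or boundary would push in the direction already predicted. To overturn the prediction, it would have to erase hindbrain expression too, which is unlikely in normally formed embryos. Retained hindbrain staining would argue against general toxicity, although local damage could mimic the regional loss, so attributing an observed loss to Lef1 would need confirmation by rescue or a lef1 mutant.

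Under your hypothesis, uninjected siblings should stain in all three regions, and the sense probe should be blank. Across all three clutches, **morphants should show reduced or absent foxP2 in the tectum and mid-hindbrain boundary, with hindbrain staining comparable to controls**.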